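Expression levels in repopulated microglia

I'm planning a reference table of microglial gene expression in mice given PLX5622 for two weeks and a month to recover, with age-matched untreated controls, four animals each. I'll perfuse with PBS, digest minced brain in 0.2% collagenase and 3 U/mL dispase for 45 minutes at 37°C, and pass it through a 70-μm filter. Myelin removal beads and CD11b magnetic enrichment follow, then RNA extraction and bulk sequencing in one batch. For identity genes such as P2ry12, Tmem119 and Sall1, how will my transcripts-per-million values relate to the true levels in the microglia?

Your values should approximate these genes' relative abundance in microglia. Carryover of other cells could undo that if it supplied much of the RNA, but CD11b enrichment from perfused, myelin-depleted brain typically gives roughly 90% microglia or better. P2ry12, Tmem119 and Sall1 are strongly microglia-enriched, so stray cells mainly dilute them: 10% foreign RNA would lower their values by about 10%, similarly in both groups. Warm digestion chiefly induces stress genes such as Fos, with much less effect on these identity transcripts. The straightforward reading holds, and your table will give good, perhaps slightly low, estimates of their share of microglial transcripts in both repopulated and control mice.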